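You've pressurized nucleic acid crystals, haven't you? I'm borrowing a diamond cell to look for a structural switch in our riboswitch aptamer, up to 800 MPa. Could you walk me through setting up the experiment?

As an AI, I haven't done any bench work, but nucleic acid crystals can diffract beyond your target pressure. I'd begin with an ambient dataset in the cell, at room temperature, since water can freeze below 800 MPa in the cold.

With the owner's help, use roughly 600 to 800 µm culets and a steel gasket indented to 150 to 200 µm, with a 300 to 350 µm hole. Load a ruby sphere and one or two crystals comfortably thinner than the chamber. Use mother liquor with slightly increased precipitant, keeping magnesium and ligand constant, and test it overnight on spares. Prefer HEPES or Tris to phosphate or cacodylate, whose pH shifts more under pressure. Practise sealing quickly, because the chamber dries fast.

Climb in 50 to 100 MPa steps, waiting ten minutes, reading the ruby and recentring each time. Use an attenuated beam around 25 to 35 keV. Take snapshots at every step and datasets every 200 MPa from fresh spots, merging different orientations for completeness.

If diffraction repeatedly vanishes at one pressure, the switch itself may be disordering the lattice by mixing conformers. Try holding a fresh crystal overnight at roughly two-thirds of that pressure, then see whether it survives the climb. This can help a protein crystal through a slow transition, but may not carry over to RNA.

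A jump in cell dimensions or a symmetry change flags a possible switch. Collect on both sides, inspect difference maps where the crystals remain isomorphous, and decompress to test reversibility. Compare apo and bound forms if you can. Packing may block the switch, so high-pressure SAXS or fluorescence is a useful fallback.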